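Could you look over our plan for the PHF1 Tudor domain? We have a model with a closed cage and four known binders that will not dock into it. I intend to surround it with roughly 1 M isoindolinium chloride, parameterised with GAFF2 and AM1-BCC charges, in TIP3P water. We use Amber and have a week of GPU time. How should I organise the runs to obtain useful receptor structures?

Spend the first day finding out whether your probe mixes. Although it is a cation, it can stack with itself at this concentration. Going straight to production could therefore expose the cage to far fewer free probes than you intended.

1. Run an unmodified pilot. Calculate cluster sizes and the radial distribution function between ring centres. Lasting stacks with a tall peak at 3.5–6 Å call for a correction.
2. In that case, fix a chargeless dummy at each aromatic ring centre. Use ε = 0.0001 kcal/mol and Rmin = 12 Å, entered in Amber as Rmin/2 = 6 Å.
3. Use ParmEd's changeLJPair to zero its terms with all other atom types, or it will also repel water and the cage.
4. Verify that the peak has gone and the function plateaus near one. These settings have had little testing.
5. Start with ten 20 ns replicas, dropping the first 10 ns of each. Run neutral pyrimidine separately.
6. Cluster on cage side-chain RMSD and inspect even the small clusters. Dock your binders into open structures, aiming for under 2 Å RMSD wherever a reference pose exists.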